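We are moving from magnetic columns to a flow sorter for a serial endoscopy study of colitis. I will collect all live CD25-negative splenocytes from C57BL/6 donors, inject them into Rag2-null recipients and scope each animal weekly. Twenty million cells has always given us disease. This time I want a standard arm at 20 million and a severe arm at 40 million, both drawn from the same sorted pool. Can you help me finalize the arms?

Your severe arm may stay healthy. A CD25-negative gate retains B cells and CD25−Foxp3+ cells, just as columns do. Once conventional CD4 cells reach roughly 6 million, these three populations can restore regulation, even though both arms have identical proportions.

Stain the pool and set the total dose to 3 million divided by its CD4+CD25− fraction. For a dose series, sort purified CD4+CD25− cells for both arms, since these remain colitogenic at 6–10 million. Evidence on the turning point is sparse, so pilot against your usual preparation, with day 28 histology.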